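A sheep's nasal swab collects mucus, debris and host cells along with any mycoplasma. Even purified extracts can inhibit PCR, possibly through background DNA, so some carriers test positive only after their samples are diluted tenfold.

Harshly oxidized biochar leaks brown material into dye solutions and shifts the dye's spectrum, probably by binding it. Readings at the usual wavelength then probably miss dye that is still there. Both samples supply their own interference, which replication merely reproduces.

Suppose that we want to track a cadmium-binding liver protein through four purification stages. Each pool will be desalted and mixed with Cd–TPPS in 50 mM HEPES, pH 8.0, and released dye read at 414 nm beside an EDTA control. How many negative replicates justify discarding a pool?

Each pool, like the swab extract or leachate, contains material absent from the control. Its proteins can bind released TPPS and shift it toward the complex's 432 nm band, so a valuable pool could read negative every time. No number suffices until that masking is suppressed.

1. Form the complex with 2 µM TPPS and 6 µM cadmium sulfate, then add 0.1% SDS to curb dye–protein binding.
2. Start near 0.05 mg/mL protein, and scan from 400 to 450 nm.
3. Add EDTA to each negative cuvette, and count the replicate only if a 414 nm peak appears.
4. Keep important negative pools until they have been checked without dye or detergent.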